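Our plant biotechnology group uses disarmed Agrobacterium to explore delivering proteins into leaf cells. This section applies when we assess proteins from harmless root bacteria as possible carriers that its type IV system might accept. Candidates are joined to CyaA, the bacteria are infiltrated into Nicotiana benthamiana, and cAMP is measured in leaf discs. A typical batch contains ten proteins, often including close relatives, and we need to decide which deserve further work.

1. **Order two constructs for every candidate.** One is CyaA–candidate and the other is candidate–CyaA. This choice matters most. Most type IV signals are C-terminal, which suggests tagging only the N-terminus, but certain substrates are delivered well only the other way round. The reporter may cover a signal or interfere with folding or chaperone binding.
2. **Give relatives their own pairs.** Proteins with the same domain can favour opposite placements. Omit the second construct only if that particular protein already has a validated orientation.
3. **Match the vectors.** Keep promoter and backbone identical so that they cannot explain a difference. Allow a stop codon only at the end of the fusion, or its second half will not be made.
4. **Check expression by immunoblot.** A missing fusion makes a negative meaningless. An intact, abundant one may still be impossible to export.
5. **Infiltrate each construct in secretion-competent and virB mutant strains.** This comparison ties a cAMP rise to the transporter.
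6. **Run controls in every batch.** Untreated leaves and bacteria making CyaA alone define our background, which another laboratory's cutoff cannot do. A known substrate, tagged at its proven end, must lose signal in the mutant before any negative is trusted.
7. **Assess the two constructs independently.** Advance a candidate when either is reproducibly above background and clearly lower in the mutant. A mean of the two would dilute a real positive.
8. **Never discard a candidate on one orientation.** Enter "inconclusive" and make the missing construct, since more leaves would only repeat any obstruction. If both are expressed and negative with good controls, enter "translocation not detected", with orientations and harvest times.
9. **Leave truncations until last.** They need a working fusion as their starting point, and success with C-terminal CyaA does not itself demonstrate an N-terminal signal.

Orientation preference is documented for very few proteins, and its frequency and typical size are unknown. Save the paired readings to learn how much it matters in our system.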